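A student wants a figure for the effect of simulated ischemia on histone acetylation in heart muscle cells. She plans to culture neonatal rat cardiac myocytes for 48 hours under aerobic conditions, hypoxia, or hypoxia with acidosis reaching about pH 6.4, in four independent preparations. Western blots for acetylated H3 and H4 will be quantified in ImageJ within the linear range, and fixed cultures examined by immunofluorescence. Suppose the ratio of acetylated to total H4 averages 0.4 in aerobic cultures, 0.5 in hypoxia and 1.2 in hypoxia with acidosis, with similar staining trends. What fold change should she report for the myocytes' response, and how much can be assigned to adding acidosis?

Two days of hypoxia with acidosis can kill many myocytes, so dying cells are one possible source of the signal. However, if a third of the recovered histone came from them and the remainder stayed at 0.5, their ratio would need to be about 2.6, over six times the aerobic value. That is unlikely, since failing cells lose the acetyl-CoA needed for acetylation, detached cells are largely washed away, and total H4 corrects for cell loss. Similar staining in attached cells also argues against debris.

Preferential survival of fibroblasts could change the mixture as well. Even a rise from roughly 10% to 30% of cells would require them to be far more acetylated than myocytes, which would appear as a distinct bright minority on staining.

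She should therefore report a threefold rise in H4 acetylation for hypoxia with acidosis over aerobic culture (1.2/0.4), with uncertainty calculated across the four preparations. Hypoxia alone gives 1.25-fold, and adding acidosis gives a further 2.4-fold, or 0.7 of the total 0.8 increase, about 88%. That is the effect of acidosis under hypoxia, since acidosis alone was not tested. H3 needs its own figure.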